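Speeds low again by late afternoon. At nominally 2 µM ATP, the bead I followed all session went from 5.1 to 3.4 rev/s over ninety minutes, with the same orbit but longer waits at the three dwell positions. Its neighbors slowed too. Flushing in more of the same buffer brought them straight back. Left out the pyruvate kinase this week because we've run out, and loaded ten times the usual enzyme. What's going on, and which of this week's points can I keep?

Your chamber is almost certainly running down its ATP. You have ten times the enzyme, mostly on molecules without beads, and nothing regenerating what it uses. At 2 µM, speed is nearly proportional to ATP, so your drop suggests about 1.3 µM remained, though accumulating ADP may account for some of the slowing. Recovery with the same buffer argues against damaged motors or a bad stock.

Sort this week's points by time since the last flush:

- Keep those from the first ten minutes or so, when the error should be under 5%.
- Exclude later points at low ATP. Well below Km, the fractional loss is similar at every concentration, and it varies too much with enzyme coverage to correct reliably.
- Keep points at hundreds of micromolar or above if early and late speeds agree.
- Repeat low and intermediate points whose timing you can't recover from file timestamps or notes.

Then refit, since the depleted points will have inflated Km and lowered the apparent binding rate.

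For the next run, return to your usual loading and wash out unbound enzyme thoroughly. Flush with about five chamber volumes just before recording and every ten minutes afterward. If you can borrow creatine kinase, about 0.2 mg/mL with 2.5 mM creatine phosphate is a standard substitute and is better for long recordings. When the pyruvate kinase arrives, use about 0.1 mg/mL with 1 mM phosphoenolpyruvate, keeping potassium and magnesium in the buffer.

To confirm the fix, follow one bead for ninety minutes without flushing. It should hold steady with regeneration, or lose only a few percent at normal loading without it. If it still slows, dilute the enzyme further, because surface coverage may not fall in proportion to what you load.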